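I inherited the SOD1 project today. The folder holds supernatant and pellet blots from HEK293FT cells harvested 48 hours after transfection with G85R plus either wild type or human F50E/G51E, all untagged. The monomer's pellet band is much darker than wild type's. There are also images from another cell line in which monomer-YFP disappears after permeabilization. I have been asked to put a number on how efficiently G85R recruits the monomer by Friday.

A quick percentage from these blots would overstate recruitment, because it would include monomer that becomes insoluble by itself. Purified F50E/G51E is close to native, but after two days of overexpression in this line I should expect the untagged protein to pellet roughly like A4V. That alone could explain the darker band. Losing the dimer might destabilize it, though the substitutions or the detergent could also be responsible.

The images tempt me to skip ahead. However, they involve another tag and another cell line, and washout does not measure detergent solubility. I need to work in this order.

1. I will express the untagged monomer without G85R, reproducing the original expression level, cells, harvest and detergent. Wild type and A4V will each get their own wells.
2. I will calculate pellet signal over supernatant signal, adjusted for loading. I can use appearance in the pellet only if the monomer alone comes out near wild type.
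3. If it does not, I can try less plasmid or another interface mutation. I cannot count on either, and I would have to recheck a new variant's pairing, perhaps by split luciferase.
4. With a stubbornly high baseline, I will compare ratios with and without G85R at 24 and 48 hours. Simple subtraction is unsafe, since these two can lower each other's insoluble amounts early and still both pellet later. Even a clear shift would not place them in the same aggregates.
5. I will look for fluorescent monomer held in mutant inclusions after 0.1% saponin for 30 minutes, followed by fixation.
6. I will include each fusion alone and reverse the tags, avoiding dimerizing TurboRFP. If only the RFP-tagged monomer joins inclusions, I will record the result as inconclusive.

On Friday I can report that the monomer pellets in co-transfected cells, and that these blots cannot give a recruitment efficiency.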